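Blotting a salmon's skin is meant to collect mucus proteins without injuring the fish. The liquid spun out of the absorbent, however, can be depleted of the very proteins sought, probably because the fibers bind them. Cotton lowers both antibody and complement readings. In general, analyzing a recovered liquid cannot by itself reveal what stayed on the materials it touched.

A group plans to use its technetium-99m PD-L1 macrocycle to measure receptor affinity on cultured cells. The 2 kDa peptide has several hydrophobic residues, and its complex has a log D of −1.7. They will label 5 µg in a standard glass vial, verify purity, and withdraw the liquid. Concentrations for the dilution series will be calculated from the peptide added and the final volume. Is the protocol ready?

The calculation assumes that a tiny amount of material leaves its container intact, although a wall's many weak binding sites can detain much of it. The vial acts as the cotton does, and the purity check examines only what comes out. If one fifth is recovered, every concentration is overstated fivefold. The fitted dissociation constant is then about five times too high, and a good ligand looks mediocre.

Losses above 80% can occur with such a peptide in ordinary glass, in spite of its negative log D, although their exact size is poorly established. The group should switch to silanized glass, compare 5, 15 and 30 µg, and count both liquid and emptied vial. They should then calculate concentrations from measured, decay-corrected activity divided by molar activity, counting the carrier as ligand. The same batch may still suit imaging, where tumor uptake can peak at intermediate molar activity. A sensible first trial is 15 µg with 740–1110 MBq, giving 100–150 GBq/µmol, with recovery measured before any dilutions are made.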